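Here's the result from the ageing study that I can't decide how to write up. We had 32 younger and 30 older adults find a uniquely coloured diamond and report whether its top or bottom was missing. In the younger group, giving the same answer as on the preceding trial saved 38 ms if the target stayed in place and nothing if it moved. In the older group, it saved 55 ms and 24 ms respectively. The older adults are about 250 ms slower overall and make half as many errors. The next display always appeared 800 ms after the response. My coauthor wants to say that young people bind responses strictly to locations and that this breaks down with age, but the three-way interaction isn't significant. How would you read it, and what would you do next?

I'd read this as location-dependent priming in both groups, with no good evidence that binding breaks down. The binding measure is the benefit when the target stays minus the benefit when it moves, which is 38 ms in the young and 31 ms in the old. That 7 ms gap is what your three-way interaction tests. The more noticeable difference is that older adults gain roughly 20 ms extra from repetition at both locations.

Nor does zero in the young establish strict binding, since a general repetition benefit could be cancelled by a mismatch cost or a tendency to expect alternation. Responses from two or more trials back may also help at other locations even when the last one doesn't.

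I'd do these with the existing data:

- Test the age by response repetition interaction, and report the three-way estimate with its confidence interval. Your sample may well leave a meaningful binding difference open.

- Repeat the analysis on log RT. General slowing could explain much of 38 becoming 55, though it can't turn zero into 24.

- Run the same analysis on errors. Your older group looks more cautious, and the young may show their repetition costs in accuracy. A diffusion model could help if there are enough errors.

- Fit lags one to eight together, crossing response and location repetition at each. A different-location benefit in the young, averaged over lags two to eight, would count against strict binding. In each group, compare models with no transfer, complete transfer and transfer that declines with distance.

- Plot the effects across RT quantiles. If slow young responses also benefit after a move, processing time may explain the difference.

For now, you could write: "Response repetition benefits from the preceding trial were larger when target location repeated, and this dependence did not differ reliably with age. Older adults showed numerically larger benefits whether or not the target moved."

Next, I'd vary the response to stimulus interval, say 300, 800 and 1,500 ms in counterbalanced blocks. Automatic repetition benefits tend to give way to expectancy at longer intervals, and 800 ms may catch the groups at different stages. If the young show a benefit after moves at 300 ms and the old lose theirs at 1,500 ms, you have a difference in time course. If the errors point towards caution, manipulate speed versus accuracy instructions first.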